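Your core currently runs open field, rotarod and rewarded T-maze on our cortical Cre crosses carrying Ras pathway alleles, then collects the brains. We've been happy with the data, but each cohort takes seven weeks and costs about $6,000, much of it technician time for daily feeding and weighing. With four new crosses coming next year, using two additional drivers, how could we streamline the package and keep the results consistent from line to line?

The biggest saving would come from replacing the rewarded T-maze with spontaneous alternation, which needs no food restriction or reward training. We would run handling and open field in week one, rotarod in week two, and alternation (about ten trials over several days) and brain collection in week three. That should roughly halve the schedule, though cost will fall less because tissue work is unchanged.

Spontaneous alternation gives no learning curve and can miss subtle deficits, so we would first run both versions, spontaneous first, on one line with a known phenotype. If it misses the effect, we would keep the rewarded task for priority lines and overlap cohorts to share feeding time.

For consistency across lines, we suggest the following.

- Compare each line with its own littermates, using about 12 to 15 per genotype, balanced for sex, and compare effect sizes between lines run on the same feeding schedule.
- Include Cre-only controls for both new drivers, since drivers can have phenotypes of their own.
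- Confirm each driver's expression pattern and genotype for germline recombination before sending mice.
- If either driver is Rbp4-Cre, which also recombines in liver, check liver-to-body weight first. With activated MEK1, these mice have enlarged livers and can sicken or die under mild food restriction, and low open field activity may be systemic. For rewarded testing, we would pilot a 2 to 4 hour fast before five-minute sessions, controls included, stopping at any illness.
- Fix the age window, test order, hour, lighting and blinded analysis.
- Collect brains at a fixed interval after testing, because handling and exploration rapidly change phospho-ERK.

Send us the drivers and expected breeding dates, and we can quote both versions.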